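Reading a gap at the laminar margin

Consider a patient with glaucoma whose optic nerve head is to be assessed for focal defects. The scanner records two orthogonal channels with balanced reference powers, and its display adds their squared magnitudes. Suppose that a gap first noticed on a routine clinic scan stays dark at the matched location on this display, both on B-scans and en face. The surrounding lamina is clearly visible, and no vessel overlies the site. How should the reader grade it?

The gap should be graded as a disinsertion in the usual way.

Caution is needed when a peripheral gap has been seen only on conventional OCT. Such images depend on polarization and can miss light that returns from intact tissue, creating a dark band beside the lamina. Because the band can extend over several B-scans and appear en face, a gap supported only by those views is reported as suspected.

The display in this example is formed differently. Adding the squared magnitudes of the two channel signals gives |E1|² + |E2|², which is the polarization-independent image. The false band is absent from that image, whichever tissue altered the light's polarization. An artifact of this kind would therefore have filled in, whereas this gap remains dark at the matched site.

The ordinary alternatives have also been addressed, since the neighboring lamina gives a clear signal and there is no vessel to cast a shadow. No further scan is needed. The reader accepts a probable structural defect, measures its extent and records it as a laminar disinsertion.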